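A hasty reader would say that a light-activated disinfectant coating achieves little, because bare roughened plastic also removes many bacteria from water. But the bare plastic probably traps cells, whereas the coated surface removes few in darkness. Subtracting the bare control takes away credit that the coating deserves.

Psychologists inducing feelings of detachment meet similar trouble. Their neutral nature video, watched alone in dim light, itself makes people feel detached, possibly through passive immersion, so the real induction looks feeble. Each control produces some of the very outcome being measured.

Now try a prediction.

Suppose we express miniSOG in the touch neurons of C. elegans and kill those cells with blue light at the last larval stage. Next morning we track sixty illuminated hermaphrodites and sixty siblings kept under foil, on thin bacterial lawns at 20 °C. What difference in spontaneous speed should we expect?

Touch neurons promote crawling, so you might promise a large one. But the foil-wrapped worms are our bare plastic and our video, a baseline with something added. If that addition slows them, the gap narrows or vanishes, and useful neurons appear useless. Nor can we copy the disinfection remedy of trusting the dark run, because here the dark run is in question.

Expressing miniSOG in these neurons can impair crawling without light, leaving both sibling groups equally defective. The reason is unknown and labs' results are mixed, so check your strain. Add background-matched worms without the transgene, lit and dark, plus a mec-4 mutant to show that slowing is detectable. Keep everyone undisturbed on food. Only if dark carriers match noncarriers, and light alone does nothing, should you trust the sibling difference.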